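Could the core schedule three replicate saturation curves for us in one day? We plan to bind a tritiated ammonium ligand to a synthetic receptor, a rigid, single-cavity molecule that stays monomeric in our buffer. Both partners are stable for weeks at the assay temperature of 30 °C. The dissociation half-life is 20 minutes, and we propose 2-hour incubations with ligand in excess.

Deterioration between the first and last replicate would be the obvious concern, but weeks of stability dispose of it.

Your timetable does rest on predicting equilibrium from an off-rate, which can fail when sites slowly change their affinity. Digitonin-solubilized M2 receptor from Sf9 cells apparently does so: at 30 °C, N-methylscopolamine binding peaks near 20 minutes and then sinks to a plateau, so it needs about 15 hours instead of 3.

Such drift requires another state for the sites to enter, through a change of shape or of partners. A rigid monomer with one cavity has neither option. Its binding rises to equilibrium at least as fast as the off-rate implies, and 2 hours, or six half-lives, brings it within 2% of the final value. We'll start the replicates at 9:00, 11:30 and 14:00, with the incubation you proposed.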